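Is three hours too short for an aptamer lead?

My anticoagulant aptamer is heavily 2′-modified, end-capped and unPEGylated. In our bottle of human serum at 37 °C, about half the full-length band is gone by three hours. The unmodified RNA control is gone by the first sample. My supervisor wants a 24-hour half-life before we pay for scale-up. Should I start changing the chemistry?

Your three hours comes from a single bottle. Another human serum could give a half-life over ten times different, and harsh serum can destroy even an approved aptamer's oligonucleotide within an hour or so. Plain RNA cannot tell you which kind you bought, because it vanishes in nearly all of them.

Before redesigning, buy capped, unPEGylated pegaptanib oligonucleotide and at least three independent human sera without heat inactivation. Run both aptamers in each at 37 °C, with equal concentrations and serum fractions. Take a prequenched zero, then sample at 5, 15 and 30 minutes and onward to 24 hours. Fit the intact fraction on denaturing gels to exp(−kt), and compare half-lives (0.693/k) within each serum.

Keep your lead if it equals or outlasts pegaptanib where pegaptanib decays fastest, survives long enough for your application in ordinary sera, and still binds. Change the chemistry if it repeatedly loses. This is a lightly tested rule of thumb, so repeat anything close. You will still need in vivo measurements for circulation time.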